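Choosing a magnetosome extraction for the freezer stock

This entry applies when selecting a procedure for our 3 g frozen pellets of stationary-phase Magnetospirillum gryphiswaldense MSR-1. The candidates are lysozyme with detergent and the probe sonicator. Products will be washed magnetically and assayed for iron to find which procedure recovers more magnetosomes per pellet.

1. Make sonication the default. After about 90% enzymatic lysis, whole cells outlast ten magnetic washes and a 60% sucrose cushion. Iron also reads higher, perhaps because of their contents.
2. Before any comparison, disperse the products and count cells by phase contrast and DNA staining, verified with a known addition. The assay cannot distinguish enclosed iron from released crystals.
3. Multiply each count by the starting culture's iron per cell to estimate their maximum contribution.
4. Re-extract mechanically if this covers much of the gap or clumps could hide cells. Otherwise, rank by uncorrected iron.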